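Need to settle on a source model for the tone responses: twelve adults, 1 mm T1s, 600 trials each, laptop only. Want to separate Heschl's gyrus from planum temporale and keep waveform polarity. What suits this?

I'd use equivalent current dipoles in individual single-shell head models, assuming this is MEG. They give signed waveforms and run easily on a laptop.

Seed one in Heschl's gyrus and one in planum temporale per hemisphere from each T1. Fit Heschl's around 30 to 50 ms and planum temporale around 100 ms, then fix positions and orientations, using one sign convention across participants.

These sources are only 1 to 2 cm apart, so check split-half reliability and simulate each to measure leakage into the other. If they trade off, report one auditory source per hemisphere.

If you need maps, use minimum norm with fixed cortical orientations and sign-aligned regional averages, accepting more blur. With clean MEG and little head movement, try pointing each source from its white vertex to the matching pial vertex, which may follow cortical columns better than surface normals. For EEG, substitute a three-layer boundary element head model.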